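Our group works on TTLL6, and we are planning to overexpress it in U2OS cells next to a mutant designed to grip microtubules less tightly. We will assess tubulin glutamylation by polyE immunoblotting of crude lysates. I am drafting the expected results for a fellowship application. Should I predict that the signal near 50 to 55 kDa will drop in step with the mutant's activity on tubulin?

Predict less polyE on the tubulin subunits if the mutation impairs binding, but don't promise that the whole region will follow. In HEK293T cells overexpressing TTLL11, the binding mutants I594W and R601E lose much of their tubulin signal yet keep an unidentified polyE band between α and β. That pattern cannot be assumed for TTLL6 or U2OS cells, so treat it as a risk to test in your pilot.

Run empty vector, wild type, a catalytically dead version and your mutant at comparable expression. Choose a gel that separates α from β, such as a low-bis 10% gel at pH 9, and map each subunit with its own antibody.

Then look between them. If a polyE band there holds steady as its neighbours weaken, a measurement of the whole region would understate the defect. If the gap is empty, check that both subunits fade with a confirmed binding-defective mutant, as an additional band could be hidden under one.

In the application, define the endpoint as normalised polyE on antibody-identified α and β, with any intervening band recorded separately.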